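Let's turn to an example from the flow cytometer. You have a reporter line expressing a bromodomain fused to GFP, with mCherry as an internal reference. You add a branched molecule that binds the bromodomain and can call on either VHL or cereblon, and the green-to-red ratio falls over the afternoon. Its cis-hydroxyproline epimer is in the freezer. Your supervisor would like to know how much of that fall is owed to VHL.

Most of you would thaw the epimer, overlay the histograms and, if they matched, dismiss VHL. But you matched only the concentrations in the medium. One flipped stereocenter can leave more compound inside the cell, where cereblon is still ready to use it. The epimer may tie or even win although VHL does much of the parent's work, and mCherry corrects for none of this.

So change the cells instead. Knock VHL out of the reporter line, give the original molecule to both lines, and sample several doses over time. The drop in speed or potency tells you what VHL was providing. Use more than one clone, because clones differ.

Then ask how much of each compound is available inside. Displace a cereblon tracer in living cells and in lysate, covering the same hours, and divide the live IC50 by the lysate IC50. If the lysate numbers agree and the epimer's ratio is smaller, suspect greater exposure. The evidence for this effect is still narrow, which is why you measure it for your own pair.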